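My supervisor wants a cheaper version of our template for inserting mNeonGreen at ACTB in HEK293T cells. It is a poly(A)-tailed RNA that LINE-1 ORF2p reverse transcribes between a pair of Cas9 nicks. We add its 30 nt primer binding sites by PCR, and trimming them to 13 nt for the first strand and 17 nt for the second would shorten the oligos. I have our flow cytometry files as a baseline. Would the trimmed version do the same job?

Equal fluorescence wouldn't settle this, since imprecise insertions can still express. Trimming could drop clean first-strand junctions from around 80% to around half, even with the opposite end above 95%. The likely cause is ORF2p's liking for poly(A), where it can extend a poorly matched flap. I'll keep 30 nt, and skip 50 nt because efficiency can suffer. These estimates may not transfer to ACTB, so any replacement needs replicate sequencing of each junction, scored as the indel-free share of quality-passing reads, with longer and shorter products retained.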